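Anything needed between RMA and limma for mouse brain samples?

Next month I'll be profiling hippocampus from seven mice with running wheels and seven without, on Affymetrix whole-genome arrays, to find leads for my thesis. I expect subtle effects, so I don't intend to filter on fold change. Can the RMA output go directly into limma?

Best answer: Check for leftover intensity-dependent skew first. My money would be on any such skew being technical, and taking it out can win you genes or cost you most of an unfiltered list.

Draw MA plots (log2 difference versus average) for runners against controls, and for each mouse against the trimmed mean of all fourteen. If you see banana shapes, take the 5,000 or so most rank-stable probe sets overall, fit lowess through them mouse by mouse, and subtract each curve from its whole array. Give limma those values, or ordinary RMA if everything hugs zero.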